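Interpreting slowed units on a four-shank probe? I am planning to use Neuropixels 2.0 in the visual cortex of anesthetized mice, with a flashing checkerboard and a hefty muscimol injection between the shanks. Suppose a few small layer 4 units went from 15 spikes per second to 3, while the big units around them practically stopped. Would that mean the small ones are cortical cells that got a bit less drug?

That pattern fits thalamocortical axons well. In anesthetized mouse visual cortex, their average rate falls by something like 80% under heavy cortical muscimol, and changing the probe does not change that biology. Reports from different labs are mixed, so establish the size of the effect in your own animals. Treating any big decrease as proof of a cortical cell would mislabel real axons. The informative part is that your units would still be firing when their neighbors had stopped.

Inspect their averaged waveforms for a second peak that lasts more than 1 ms and extends widely along the shank. The guideline of more than 10 channels refers to Neuropixels 1.0, so use distance, roughly 100 µm. That shape plus residual firing makes a putative axon.

An individual cortical cell could also survive the drug, so finish by testing the source. While muscimol is still working, put 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate. If the last spikes nearly disappear, classify those units as thalamic.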